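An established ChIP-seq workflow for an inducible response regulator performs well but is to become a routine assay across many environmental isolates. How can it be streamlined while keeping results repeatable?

I'd keep the proven chemistry fixed, move to magnetic beads in strips or plates, and put the effort into induction. Isolates are likely to differ more in growth and regulator activation than in how they immunoprecipitate.

Qualify each isolate once with a growth curve, a short inducer titration, a Western, a Phos-tag gel and RT-qPCR of a known target. Equal protein does not guarantee equal phosphorylation, and either more or less can hide sites. Check lysis and shearing too, aiming for about 200 to 400 bp. Then harvest by growth phase rather than one universal OD.

To compare target lists, run every isolate at a low dose and one about fourfold higher, since extra induction can recover sites in weakly phosphorylated isolates but raise background in others.

Freeze washed, fixed pellets at minus 80 °C and process them in randomised batches, using one antibody lot and a fixed amount of chromatin. Include an aliquot from one large reference culture in every batch, which separates technical drift from strain differences. Keep at least two biological replicates, or three for quantitative comparisons, with matched inputs.

Before making libraries, use qPCR at a strong site, a weak site and a negative region, with pass limits drawn from your successful runs. The weak site gives the earliest warning of lost sensitivity, but check that the primers match every isolate.

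Run one version-controlled pipeline against each isolate's own assembly. Compare each site's enrichment alongside phosphorylation, separating promoters from other sites, rather than counting peaks. Regulators respond differently, so pilot the whole scheme on four to six diverse isolates alongside the original protocol, checking whether the second dose helps. If you only need to follow known targets, ChIP-qPCR alone is faster and cheaper.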